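Root growth assays are meant to rank seedlings by drug sensitivity. With rapamycin, however, inhibition can wear off in a day or two, perhaps as the compound leaves solution, so lines that initially differ finish looking alike. Any temporary difference can be buried by what follows it.

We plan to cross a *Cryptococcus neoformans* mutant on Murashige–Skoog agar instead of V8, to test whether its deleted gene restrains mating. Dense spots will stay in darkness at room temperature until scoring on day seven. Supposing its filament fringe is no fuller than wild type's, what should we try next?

A week without observation allows a brief advantage to expire. The fringe, like total root length, sums up fast and slow periods, so you might discard a real repressor.

On V8, a repressor mutant can filament by eight hours and later have the thinner fringe, possibly because its response finishes early. Experience across labs is mixed, and on this medium it is only a suspicion. Test it as follows, noting that extra edge readings alone may miss an advantage that persists in the interior.

1. Spread diluted, count-matched mixtures on slides thinly coated with your medium.
2. Try 8–9, 18 and 44 hours, recalibrating for darkness so that wild type initially has almost no filaments.
3. Score the sparse interior separately from the edges.
4. Infer repression if the mutant starts sooner and has more interior filaments.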